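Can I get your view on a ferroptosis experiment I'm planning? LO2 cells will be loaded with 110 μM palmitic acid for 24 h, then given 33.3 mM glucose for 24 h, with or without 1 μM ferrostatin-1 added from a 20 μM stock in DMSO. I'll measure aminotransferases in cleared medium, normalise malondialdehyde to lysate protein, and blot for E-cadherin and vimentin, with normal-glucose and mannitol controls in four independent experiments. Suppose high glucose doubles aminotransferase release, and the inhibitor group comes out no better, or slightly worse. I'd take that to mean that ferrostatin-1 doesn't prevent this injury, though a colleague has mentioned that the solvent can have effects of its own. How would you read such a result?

The obvious reading is that ferrostatin-1 fails to protect, since 1 μM is normally enough to suppress ferroptosis in culture. At the usual 0.1% DMSO or less, I would not worry much about the solvent.

However, reaching 1 μM from a 20 μM stock is a twentyfold dilution, leaving 5% DMSO, or roughly 0.7 M. Over 24 h, that can damage membranes and reduce viability, releasing the very aminotransferases you are measuring. It can also scavenge radicals and alter differentiation, compromising malondialdehyde, E-cadherin and vimentin. Only the inhibitor group receives it, and mannitol does not control for it. Real protection offset by solvent injury could easily come out no better, or slightly worse.

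Make a 10 mM stock and dilute it to give 1 μM in 0.01% DMSO, with the same solvent concentration in every group. Include an RSL3 challenge with and without ferrostatin-1 to confirm that the inhibitor works.

Your colleague's concern holds: as planned, this result would not tell you whether ferrostatin-1 prevents the injury.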